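Why might waiting longer make a knockout look weaker? After an essential gene is deleted in mouse sperm precursors, the cells that lose its protein soon die. Cells that escaped deletion dominate later samples. More generally, a population that keeps changing may stop displaying an effect that really occurred.

Apply this to the following exercise.

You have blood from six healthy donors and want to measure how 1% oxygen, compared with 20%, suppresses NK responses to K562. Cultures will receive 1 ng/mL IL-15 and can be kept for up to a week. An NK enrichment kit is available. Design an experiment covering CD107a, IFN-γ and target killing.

The solution begins by noticing that treatment and measurement are separated by days in which cells can multiply. Unequal turnover can shrink or reverse a difference. A week's culture is the counterpart of the delayed testis sample, but the mechanism differs. Normoxic NK cells divide and lose cytokine output, whereas hypoxic cells barely divide and retain it. A late IFN-γ assay would suggest that hypoxia helps, probably because the control has declined. You must therefore track the control as closely as the treated cells.

The right days have to be known rather than deduced. Whole PBMCs show reduced CD107a and IFN-γ on day 3. By day 7, degranulation is equal and IFN-γ reversed, while killing is still impaired. Leave the kit unused, since enriched cells show little suppression of either marker. Label with division dye, seed whole PBMCs, and challenge on day 3 for five hours at the assigned oxygen level. Report both background-subtracted responses and their ratio, and reserve day 7 wells for target death.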